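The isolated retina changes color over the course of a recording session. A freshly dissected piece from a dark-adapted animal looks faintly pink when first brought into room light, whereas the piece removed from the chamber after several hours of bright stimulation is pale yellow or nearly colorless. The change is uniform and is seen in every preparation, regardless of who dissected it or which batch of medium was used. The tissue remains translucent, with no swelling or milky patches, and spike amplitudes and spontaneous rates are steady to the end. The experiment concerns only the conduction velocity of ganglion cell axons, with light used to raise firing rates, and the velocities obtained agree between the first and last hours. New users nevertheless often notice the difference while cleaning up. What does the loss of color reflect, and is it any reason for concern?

The color loss is ordinary bleaching of rhodopsin, and it is no reason for concern. Rhodopsin makes a dark-adapted retina pink. Light converts it to yellowish retinal-containing products and then to colorless retinol, and without the pigment epithelium very little regenerates.

Translucent tissue, steady spikes and matching early and late velocities all indicate a healthy preparation. Bleaching reduces rod sensitivity, but axonal conduction does not depend on the pigment. Carry on as you are, and add a line to the protocol telling new users to expect the change.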